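Can I trust a subtraction? I've been reading about honey, whose antibacterial action is apportioned by destroying its peroxide with catalase. Catalase can also weaken another ingredient, methylglyoxal, possibly by binding it, so peroxide gets too much credit.

Something similar complicates petal research. Repeated iodide treatment removes peroxide from Arabidopsis buds but also raises the superoxide signal, nobody knows how. Altered cell shapes could reflect either oxidant. In both cases the supposed bystander moves.

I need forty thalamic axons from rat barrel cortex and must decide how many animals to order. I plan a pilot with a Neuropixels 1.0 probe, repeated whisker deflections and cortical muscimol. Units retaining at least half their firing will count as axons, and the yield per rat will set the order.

My count depends on a bystander holding still. When a blocker depresses something coupled to its target, that loss is booked to the target too. Axons could be my methylglyoxal: I would call them cortical, underestimate the yield and order too many rats.

In mouse visual cortex, muscimol can remove about four-fifths of axonal firing, perhaps by interrupting feedback to the thalamus. Findings vary between labs, and in rats this is only a suspicion, so the pilot must test it.

I'll drop the halfway cutoff and look for units that go on firing while their neighbours are almost silent. I'll average raw waveforms, looking for a second peak longer than 1 ms and wider than 10 channels. Then I'll silence the whisker thalamus with tetrodotoxin, which should stop true axons. The number passing all three tests will set my order.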